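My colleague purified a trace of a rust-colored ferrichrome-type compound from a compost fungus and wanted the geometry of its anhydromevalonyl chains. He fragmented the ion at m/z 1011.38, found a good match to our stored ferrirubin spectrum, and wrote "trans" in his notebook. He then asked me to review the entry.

Matching the ferric complex is routine, but the cis isomer would have matched too. He should strip the iron with excess 8-hydroxyquinoline, wash with chloroform, desalt the aqueous layer, and fragment the protonated ligand at m/z 958.47. Prominent loss of internal hydroxyornithine (130.074 Da), with all three acyl groups retained, indicates trans. A simple series of 112.052 Da acyl losses indicates cis. A faint 828 peak settles nothing, because losing acyl plus water also produces one. The rule has limited validation, so borderline spectra need standards.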